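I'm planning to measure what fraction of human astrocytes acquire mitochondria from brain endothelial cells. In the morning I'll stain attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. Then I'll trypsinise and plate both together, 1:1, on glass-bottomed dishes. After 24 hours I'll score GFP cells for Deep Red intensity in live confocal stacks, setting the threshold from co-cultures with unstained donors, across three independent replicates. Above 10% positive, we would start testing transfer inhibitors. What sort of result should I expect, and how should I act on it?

What I'll actually score is Deep Red inside a GFP cell, so I need to know how it could get there. The dye is a membrane-permeant cation that accumulates in donor mitochondria. Some reacts with protein thiols, but some remains unbound. Three rinses clear the medium, and the hour's rest and trypsinisation discard some early efflux, yet the cells still carry a reservoir into the co-culture.

That reservoir then has 24 hours beside an equal number of astrocytes whose polarised, unstained mitochondria concentrate the same dye. It can reach them through the medium or at cell contacts without any organelle moving. My threshold comes from unstained donors, so it represents only autofluorescence and detector background. Even a small share of a bright donor's dye could exceed it.

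Confocal stacks should deal with donor cells lying above or below astrocytes, and GFP bleed-through into far red is negligible. But transferred dye would sit inside the astrocyte in real mitochondria, looking just like success, and would do so in all three replicates. A conditioned-medium or transwell control could demonstrate leakage, although a negative wouldn't exclude dye passing at contacts. Inhibitors wouldn't settle it either, because anything altering contact or membrane potential could reduce dye uptake.

I therefore expect well over 10% positive, possibly most astrocytes, with labelling across their own networks, even if true transfer is rare. I can't predict the exact fraction, but the risk of launching an inhibitor study on a dye artefact is high enough to change the experiment.

I'll label the donors with a matrix-targeted red fluorescent protein instead, and count astrocytes containing donor-labelled mitochondria within the GFP volume. Since astrocytes also engulf debris, I'll include a far-red lysosomal marker and score that material separately. The 10% rule will apply to the non-lysosomal count, and I won't start inhibitors on a MitoTracker result.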